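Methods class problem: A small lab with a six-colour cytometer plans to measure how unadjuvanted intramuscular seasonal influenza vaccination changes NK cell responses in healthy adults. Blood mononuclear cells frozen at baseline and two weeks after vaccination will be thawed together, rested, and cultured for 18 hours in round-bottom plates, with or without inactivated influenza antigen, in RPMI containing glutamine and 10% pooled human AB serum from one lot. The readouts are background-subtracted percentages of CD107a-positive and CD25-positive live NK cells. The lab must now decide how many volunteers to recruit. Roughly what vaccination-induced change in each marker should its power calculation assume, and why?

Start with what can differ between your baseline and post-vaccination wells. NK cells respond to inactivated influenza largely through antibody-antigen complexes engaging CD16, innate cytokines, and IL-2 from memory T cells. Vaccination mainly raises antibody, but you wash the volunteer's antibody away. Your 10% pooled serum supplies about 1 mg/mL of IgG from influenza-experienced adults, identically at both visits. Since CD107a depends mostly on that antibody, you may see strong degranulation with almost no vaccination effect, though results differ between labs.

CD25 has a better chance because it responds to IL-2. A well of 200,000 cells contains roughly 80,000 CD4 T cells, and an unadjuvanted vaccine might add 50 influenza-responsive IL-2 producers to a similar number already present. At a guessed 100 molecules per second for twelve hours, they would add about 2 pM in 200 µL, before consumption. The high-affinity receptor is half occupied near 10 pM, while most resting NK cells need nearer 1 nM. Close contact in a round-bottom well will help neighbouring cells, but this is still a small increment on top of unchanged immune complex stimulation.

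Could the NK cells themselves have changed? Acute activation should have subsided by two weeks, and any lasting cytokine priming from so mild a stimulus is unlikely to shift these readouts much. Thawing together and using one serum lot reduce noise, although each paired change still combines the errors of four measurements.

I would therefore assume essentially no change for CD107a and only about one percentage point for CD25, the latter being a rough guess that could well be zero. With an illustrative standard deviation of three points for paired changes, 80% power at the two-sided 5% level would take about 70 volunteers for CD25, and no practical number would suffice for CD107a. A small study as designed is likely to return an uninformative null, so before fixing recruitment, switch to each volunteer's visit-matched serum and size the study from a pilot of that assay.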